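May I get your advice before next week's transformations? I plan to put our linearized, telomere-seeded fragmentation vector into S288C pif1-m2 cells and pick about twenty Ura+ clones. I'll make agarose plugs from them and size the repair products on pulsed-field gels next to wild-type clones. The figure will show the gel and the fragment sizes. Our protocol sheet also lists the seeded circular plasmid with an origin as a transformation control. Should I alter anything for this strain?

Go ahead with the linearized vector as planned. The seeded circle can give no transformants in pif1-m2, which matters when its count is the denominator of a repair efficiency. In that situation you would normalize every strain to pRS416. Your result is fragment size in individual clones, so no circle's yield enters it.

The linearized vector does give transformants in this mutant, and an empty circle plate would be no reason to discard them. Select your Ura+ clones, streak them for single colonies, make the plugs and run the gels.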